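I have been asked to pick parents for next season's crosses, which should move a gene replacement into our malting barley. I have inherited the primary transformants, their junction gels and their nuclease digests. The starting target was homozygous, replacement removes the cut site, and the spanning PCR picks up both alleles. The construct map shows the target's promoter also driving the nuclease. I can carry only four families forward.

My crosses need a replacement that is inherited. Half-cut plants with tidy junctions tempt me, but this donor could build that junction itself and integrate elsewhere, and leaf changes may miss the germline. Once my control cuts completely, I will take fully resistant plants with any junction first, even an oversized one, which could be one-sided targeting. Losing both sites probably means strong, early cutting. The evidence is slim, and end joining also causes resistance, so I will genotype twelve selfed offspring per plant and cross only verified replacement homozygotes.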